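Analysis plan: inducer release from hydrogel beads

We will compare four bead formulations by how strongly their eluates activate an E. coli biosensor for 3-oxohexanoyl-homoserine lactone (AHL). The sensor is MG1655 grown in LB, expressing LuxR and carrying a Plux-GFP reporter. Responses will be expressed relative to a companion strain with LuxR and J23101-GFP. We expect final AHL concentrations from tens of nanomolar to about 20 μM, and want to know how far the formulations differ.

The companion strain will receive only AHL-free elution buffer, and this single condition will supply the denominator for every formulation.

Giving it each eluate might seem a fairer control, but LuxR combined with AHL represses J23101. In TOP10 in supplemented M9, with abundant LuxR and a low-copy red reporter, about three quarters of the output is lost at 20 μM, and less at ordinary doses. Similar behavior in our cells would exaggerate the lead of the beads that release most. Because our strain, medium and reporter differ, an eluate-treated companion would need checking before use. The buffer-only companion needs no advance check for this repression.

Both strains will share a backbone, ribosome binding site and promoter-reporter junction, and will grow on the same plate with equal added volumes. After subtracting background from fluorescence F and optical density OD, we will average S = (dF/dt)/OD over exponential growth.

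Formulations will be compared on S(sensor with eluate)/S(companion with buffer), and the report will specify that the companion contained LuxR and was never exposed to AHL.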